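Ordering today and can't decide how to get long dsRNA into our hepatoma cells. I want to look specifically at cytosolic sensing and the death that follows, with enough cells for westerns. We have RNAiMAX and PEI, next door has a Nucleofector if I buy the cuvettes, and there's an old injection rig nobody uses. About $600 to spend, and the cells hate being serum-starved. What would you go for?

I'd use the RNAiMAX you already have. It delivers long dsRNA well, scales to westerns and works in serum. Spend the money on high molecular weight poly I:C, TRIF siRNA and, as funds allow, antibodies against phospho-IRF3, phospho-PKR and cleaved PARP.

In six-well plates at 70% confluence, try 0.1, 0.5 and 2 µg RNA with 5 µl reagent, complexed in Opti-MEM and added to complete medium. Harvest at 4 to 6 hours for signalling and early death and 16 to 24 for later death, keeping the floaters. Include lipid alone, plus naked RNA to check for TLR3 responses.

Even if naked RNA is harmless, knock down TLR3's adaptor TRIF before crediting cytosolic sensors alone. In HeLa at least, endosomal signalling helps even injected dsRNA kill, turning lethal once PKR arrests translation and the caspase 8 inhibitor cFLIP falls.

Nucleofection is worthwhile if lipid delivery fails, but needs the same control. PEI adds toxicity, and injection yields too few cells.

If yours are Huh7.5, their RIG-I is defective, so consider HepG2.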